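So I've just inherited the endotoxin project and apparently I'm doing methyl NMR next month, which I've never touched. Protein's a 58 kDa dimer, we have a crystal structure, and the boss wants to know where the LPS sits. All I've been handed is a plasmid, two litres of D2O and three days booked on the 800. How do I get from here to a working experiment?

Make deuterated protein with labelled Ile, Leu and Val methyls, and follow LPS binding by methyl-TROSY HMQC. That works well at 58 kDa. Assignment and LPS aggregation are the hard parts.

1. Order deuterated glucose, 15N ammonium chloride, and methyl-13C, otherwise deuterated alpha-ketobutyrate and alpha-ketoisovalerate now.
2. Rehearse expression in ordinary M9. Check the yield and that the protein survives three days at 30 °C. Test for copurifying endotoxin, which could occupy your site.
3. Work out binding with unlabelled protein. Start with purified smooth LPS without detergent. It still aggregates, but its O-antigen improves dispersal, whereas rough forms such as Kdo2-lipid A may show no binding even in detergent. This may not hold for your protein, so keep Kdo2-lipid A with mild detergent as a fallback. Check by gel filtration that the complex is soluble, though weak complexes may dissociate.
4. Adapt cells through small D2O cultures, then grow one litre with 2 to 3 g glucose and 1 g ammonium chloride. An hour before induction, add about 60 mg ketobutyrate and 100 mg ketoisovalerate.
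5. Keep the remaining D2O for a repeat or small cultures of assignment mutants. Start cloning conservative substitutions, such as Ile to Val, around the likely site.
6. Aim for 50 to 100 µM monomer for titrations and at least 300 µM for a NOESY, in D2O buffer, so reserve about 100 mL. Ask the facility for a test HMQC beforehand, with and without LPS.
7. Spend day one on the titration, at roughly 0, 0.1, 0.2, 0.4, 0.8 and, if needed, 2 mg/mL LPS and 30 to 60 minutes each, including a detergent-only control if relevant. Check intensities against the LPS-free spectrum before each addition. Shifts may be small and never saturate. Give the other two days to a 3D methyl NOESY with about 250 ms mixing, saving a few hours for mutants.
8. Assign by matching NOEs to the crystal structure, anchored by the mutants, and look for a cluster of perturbed methyls. Confirm it with a binding mutant, since shifts can be indirect.

If LPS makes peaks vanish widely, the protein has probably joined large aggregates, which at best identifies a binding domain. Less LPS may not recover shifts, so also try detergent or a soluble LPS fragment. If the spectrum is too crowded, label only Ile.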